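Locating the gene-silencing machine HUSH on chromosomes is a job often given to one of its components, MPP8. Unfortunately, MPP8 also keeps other company, so a strong signal can persist where the machine itself has gone.

Immunologists face similar trouble when purifying dendritic cells, which alert T cells, from certain marrow cultures. The customary surface tags also collect precursors that do this poorly, making the average cell look feeble. In each case, a trusted badge has a second wearer.

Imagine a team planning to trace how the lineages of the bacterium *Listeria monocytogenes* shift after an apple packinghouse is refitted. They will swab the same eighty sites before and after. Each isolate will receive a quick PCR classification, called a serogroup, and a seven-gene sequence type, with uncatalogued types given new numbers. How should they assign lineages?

The easy option trusts a badge among strangers, any of whom might wear it. Serogroup IIb customarily signifies lineage I, much as MPP8 signifies HUSH. Lineage III, like the precursors, can slip into the tally, so its arrival could be mistaken for a rise in lineage I.

Some lineage III strains carry ORF2819, the gene that signals IIb, and the lineage can be common where fruit is packed. The team should therefore consult ancestry directly. Any type differing from all known ones at two or more of the seven genes belongs on a family tree beside references from all four lineages, ideally built from genome data. Where tree and serogroup disagree, they should report the tree's answer.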